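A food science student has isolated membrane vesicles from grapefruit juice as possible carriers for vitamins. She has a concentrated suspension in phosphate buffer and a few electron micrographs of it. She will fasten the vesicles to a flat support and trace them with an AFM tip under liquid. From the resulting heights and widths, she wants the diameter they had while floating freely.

Flattening at constant volume turns a sphere of diameter d into an ellipsoid with height H and tip-corrected diameter D, so d = (D²H)^(1/3). Rupture breaks that equality, and selective capture biases which vesicles enter it. The support therefore matters more than the arithmetic.

EDC/NHS on carboxyl/methyl-coated gold looks mild but can halve d. She should instead treat mica with 0.01% poly-L-lysine, 0.2% glutaraldehyde and vesicles, for 30 minutes each with PBS rinses, which generally holds more and taller particles. Because this preference rests on sparse exosome evidence, she should verify d against her micrographs.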